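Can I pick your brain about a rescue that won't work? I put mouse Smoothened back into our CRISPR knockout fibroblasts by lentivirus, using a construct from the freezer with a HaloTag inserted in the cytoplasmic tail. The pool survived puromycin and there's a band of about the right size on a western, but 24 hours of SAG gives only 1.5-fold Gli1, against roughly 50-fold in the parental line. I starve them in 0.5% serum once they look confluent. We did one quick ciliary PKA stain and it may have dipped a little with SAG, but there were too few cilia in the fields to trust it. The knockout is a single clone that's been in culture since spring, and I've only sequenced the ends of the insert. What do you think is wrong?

My best bet is that your knockout clone ciliates poorly, since SMO needs cilia to induce Gli1 and you found few. In order, I'd consider:

1. The cells are underconfluent or the clone has drifted. Grow them a day past confluence, starve for 24 hours, then add 100 to 200 nM SAG. Count ARL13B-positive cilia alongside parental cells, which should be mostly ciliated. If only the clone fails, test for mycoplasma and thaw an early vial or another clone.
2. The tag disrupts SMO. The tail mediates ciliary trafficking and PKA binding, so compare with untagged SMO or a Halo fusion at the very C terminus.
3. The insert carries a mutation. Send it for whole-plasmid sequencing now, since freezer constructs can be old mutants.
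4. Expression is patchy or excessive. Check with fluorescent Halo ligand and sort for modest levels. High Gli1 in vehicle would mean constitutive activity is shrinking your fold change.

One experiment separates most of these: label Halo and stain ARL13B with and without SAG. Few cilia implicates the cells, cilia without SMO suggests trafficking, and good ciliary SMO without Gli1 points to tail signalling or a downstream defect. If untagged SMO also fails, change clones. I wouldn't read anything into the PKA dip yet. Even a real dip wouldn't clear the construct, since SMO with an altered tail may lower a ciliary PKA reporter without inducing Gli1. That may not hold in every system, so check both readouts once the cells ciliate well.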